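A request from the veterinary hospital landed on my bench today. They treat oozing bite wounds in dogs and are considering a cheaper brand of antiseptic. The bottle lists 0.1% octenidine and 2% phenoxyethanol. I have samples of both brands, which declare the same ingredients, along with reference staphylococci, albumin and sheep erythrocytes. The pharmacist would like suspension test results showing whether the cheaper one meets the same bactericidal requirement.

Do I need anything special to represent the ooze? I would for dilute hypochlorite or hypochlorous acid. Peptides in exudate appear to use up their small supply of chlorine, so low albumin flatters them, while erythrocytes can penalize them too heavily. For those products I would put the inoculum in peptone broth.

These bottles contain octenidine and phenoxyethanol, though. They act on membranes and have no active chlorine to lose, and the choice among these loads is not expected to change their result noticeably. Our normal clean and dirty conditions will do.

I'll make up the bacteria in standard diluent and mix one part with one part of load. The clean stock is 0.3% albumin, and the dirty stock is 3% albumin with 3% erythrocytes. After two minutes I'll add eight parts of antiseptic, then neutralize at the labelled contact time and plate. The usual neutralizer controls will tell me whether carryover is suppressing growth. Then I can give the pharmacist each brand's log reduction against the required threshold.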